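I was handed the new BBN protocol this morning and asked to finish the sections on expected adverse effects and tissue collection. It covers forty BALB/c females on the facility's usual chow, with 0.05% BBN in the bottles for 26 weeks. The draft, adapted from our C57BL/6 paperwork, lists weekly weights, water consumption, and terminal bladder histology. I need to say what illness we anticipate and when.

My first instinct is to write "late bladder tumors, few early deaths," but that describes C57BL/6 females. In BALB/c females I should expect upper tract urothelial carcinoma in close to nine-tenths of evaluable animals by weeks 17–20, and bladder cancer in fewer than one in five. I will list invasive cancer of the renal pelvis or ureter as the most probable cause of wasting and death, pending necropsy. Obstruction might be the mechanism, but that is unproven.

That makes 26 weeks too long. I'll propose about 17, allow for earlier losses, and start checking for hunching and hematuria in month one.

If I save only bladders, I'll end up blaming toxicity. I need both kidneys and full-length ureters too, even from carcasses, sectioned however normal they look. Normal tissue must come from untreated mice, because the tumor-free side also sustains DNA damage.

I'll specify the chow, since changing diet can change where tumors form. The supporting evidence is narrow, so I want a pilot first. If declining mice lack invasive upper tract tumors or are drinking less, I'll look for another cause.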